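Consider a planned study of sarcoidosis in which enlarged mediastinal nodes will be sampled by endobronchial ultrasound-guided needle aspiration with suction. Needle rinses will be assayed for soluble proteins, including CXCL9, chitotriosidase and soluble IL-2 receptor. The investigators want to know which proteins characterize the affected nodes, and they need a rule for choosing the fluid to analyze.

Begin with what enters the tube. A rinse contains material from the punctured tissue and some blood, both diluted in buffer. Its color reflects the blood but does not measure the tissue contribution, so the palest rinse need not be the most informative.

Next, passes need not be equivalent. In healthy level Va neck nodes sampled by capillary action and assayed by Olink, the first flush of pass two gives more signal and better agreement between donors than that of pass one. Ordinary blood carryover does not suffice to explain this signal. Nobody should assume the same ranking for diseased chest nodes under suction, but it makes defaulting to the first pass a choice worth testing.

There are thus two unknowns: which pass yields more of the targets, and how much blood alone could supply. Resolving them takes three samples per patient.

1. In three or four patients, make two passes into one node with fresh needles and the same suction, while protecting the material needed for diagnosis.
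2. Rinse each needle four times with 1 mL of ice-cold PBS into separate tubes, and record their colors. Mixing the fluids would erase the comparison.
3. Completely fill an identical needle with that patient's blood and rinse it likewise. This represents a needle load containing nothing but blood. The neck procedure uses a finger prick, though this much longer needle may require venous blood.
4. Centrifuge at 400 g for 5 minutes, and store each supernatant separately at −80°C. Only aspirate cells may be combined.
5. Measure the three intended proteins in both first rinses and the blood control. A target that does not exceed blood cannot be credited to the node.

The rule follows from those comparisons. If pass one is at least as good as pass two and above blood in every patient, use it, and repeat the puncture only when cells are needed. If pass two surpasses both pass one and blood, use its first rinse for the sarcoidosis cohort.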